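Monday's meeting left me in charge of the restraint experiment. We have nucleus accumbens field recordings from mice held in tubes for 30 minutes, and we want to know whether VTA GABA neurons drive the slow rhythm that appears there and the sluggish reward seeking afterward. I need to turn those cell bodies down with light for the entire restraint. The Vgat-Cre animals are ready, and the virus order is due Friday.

My first instinct is Arch, for its big currents. But I need inhibition that is still working at minute 30, and currents from other preparations don't establish that. In these cells eArch3.0 can fade within a minute, while eNpHR3.0 can last the session. Arch could hand me a false negative, so I'm choosing eNpHR3.0 despite its reputation for inactivation. That choice rests on little evidence, and other groups' results are mixed, so I must test it here.

First, I'll inject about 0.5 µL of Cre-dependent AAV5-eNpHR3.0 per site into both sides of the VTA and allow four weeks or more for expression.

Second, I'll deliver continuous 561 nm light at about 10 mW through 200 µm, 0.22 NA fibers. Fluorophore-only mice get identical exposure. If I lower the power to limit heating, I'll need to recheck persistence.

Third, I'll find responsive units in optrode pilots with one-second pulses separated by ten seconds. A unit qualifies if its drop exceeds 95% of the differences from shuffled on and off bins. That tells me nothing yet about duration.

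Fourth comes the test that matters most: leaving the light on for all 30 minutes. I'll compute 100 × light-on activity / light-off activity, using bins of seconds for the opening minute and of minutes thereafter, since an average could conceal fading. My reference must also come from restraint, because stress changes firing.

Fifth, I'll test each bin against 100% with Bonferroni-corrected one-sample tests and see whether late suppression matches early suppression. Values creeping toward 100% would mean escape. Even stable suppression won't entitle me to claim complete silence.

Reduced 2–7 Hz accumbens power during restraint would be supportive, though I wouldn't expect it in a familiar arena, and spikes remain my direct check. Finally, I'll record beyond light offset, because chloride loading and rebound could affect the reward test.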